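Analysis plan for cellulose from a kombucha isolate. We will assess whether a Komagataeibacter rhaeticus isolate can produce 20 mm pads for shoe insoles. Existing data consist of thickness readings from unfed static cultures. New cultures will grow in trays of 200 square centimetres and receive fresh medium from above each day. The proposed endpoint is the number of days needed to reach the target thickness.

Height can conceal unbonded sheets, because even 1 mm daily feeds can submerge floating pellicles and start new ones. We will therefore secure stainless steel mesh at the initial meniscus and feed 20 mL daily once cellulose grows into it. Apertures will be near 1 mm, since about 0.2 mm provides no anchorage and 2 mm wastes more at peeling. Only pads that remain bonded after vertical cutting will count toward the endpoint. These settings are unverified for this isolate, so we will bracket both, scoring attachment, delamination and harvest loss.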